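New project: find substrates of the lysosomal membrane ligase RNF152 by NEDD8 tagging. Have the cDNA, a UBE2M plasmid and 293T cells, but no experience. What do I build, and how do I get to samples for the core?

Build UBE2M fused to RNF152's N terminus through a flexible Gly-Ser linker of about 15 residues, with a FLAG tag. This puts it beside the cytosolic RING and leaves the C-terminal membrane anchor intact. Disrupt E2 binding by the RING so substrates aren't degraded. In parallel, fuse UBE2M to just the cytosolic stretch between the RING and the anchor, since an anchored fusion can express yet barely label where a short fragment works. That may not hold for RNF152, so let the pilot decide. You also need His-biotin-tagged NEDD8 and a control with UBE2M on an unrelated lysosomal anchor, such as TMEM192, or unfused UBE2M for the fragment.

Pilot in six-well plates at 70% confluence, using 2 µg total DNA, split equally between fusion and NEDD8, and 6 µg PEI. Supplement with biotin and harvest at 24 to 48 hours. Look for LAMP1 colocalization of the anchored fusion and, for each design, a streptavidin smear that disappears with catalytically dead UBE2M (C111S). The reported substrates RagA and Rheb are useful positive controls. Advance whichever fusion gives the smear and labels one of them. If labeling fails, try a longer linker, then TurboID.

Scale to one or two 15 cm dishes per sample, with four independent replicates of fusion and control. Lyse in buffered 8 M urea, sonicate and purify on nickel resin, then streptavidin, keeping conditions denaturing so only covalently tagged proteins survive. Finish with detergent-free ammonium bicarbonate washes, blot a tenth and submit the rest for on-bead digestion, agreeing buffers with the core beforehand.

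Keep NEDD8 expression modest, because excess enters the ubiquitin pathway. Expect cullins in every sample, and confirm hits by ubiquitination assays with unfused RNF152.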